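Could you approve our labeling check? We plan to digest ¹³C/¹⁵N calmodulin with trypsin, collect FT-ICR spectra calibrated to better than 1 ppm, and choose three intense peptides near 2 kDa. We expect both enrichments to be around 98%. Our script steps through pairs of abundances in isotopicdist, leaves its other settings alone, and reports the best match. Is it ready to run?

The acquisition is, but the script borrows a routine designed for one range of inputs and uses it at the opposite extreme. Numerical shortcuts that are harmless in the intended range can become the largest error in an experiment, with no warning message.

Here a natural-abundance simulator supplies the positions for heavily labeled peaks. Carbon and nitrogen enrichment can trade off to give almost identical envelopes, distinguished mainly by a 6.3 mDa difference in isotope shift, or about 3 ppm for your peptides. Misplaced predictions could cost you that distinction.

Limited evidence puts isotopicdist's error above 5 ppm for peptides near full enrichment, probably because its Fourier window, point count and mass reference suit unlabeled material. It would swamp your instrument's error. Replace it with a direct centroid calculator such as emass, and confirm that a 100% simulation reproduces the hand-calculated fully labeled mass well within 1 ppm. Then scale both patterns to a maximum of 100, match peaks within 1 ppm, and minimize the root-mean-square intensity error, refining both enrichments to steps of 0.1 percentage point.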